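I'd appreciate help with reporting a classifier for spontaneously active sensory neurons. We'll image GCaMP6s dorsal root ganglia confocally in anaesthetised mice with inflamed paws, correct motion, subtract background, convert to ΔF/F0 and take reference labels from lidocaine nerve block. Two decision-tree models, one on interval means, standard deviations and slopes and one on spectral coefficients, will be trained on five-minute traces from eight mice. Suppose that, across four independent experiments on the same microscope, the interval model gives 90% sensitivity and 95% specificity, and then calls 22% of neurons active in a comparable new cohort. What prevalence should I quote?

Our classifier responds to fluorescence fluctuations, which mostly reflect calcium entry during firing but also include noise and residual movement. If no neurons were active, 95% specificity means we would still call about 5% active. The observed 22% is well above that floor, but it includes some false positives and omits some active cells.

Could ΔF/F0 distort this? Dividing by baseline removes absolute brightness and magnifies fluctuations in dim cells, but it preserves each trace's shape and its signal relative to noise. More importantly, we measured sensitivity and specificity after that same processing, in independent experiments, so any cost is already included. It would matter if performance shifted in the new cohort. For example, specificity would have to fall to 90%, doubling the false-positive rate, to bring our estimate down to 15%. With the same microscope and comparable animals, we have no particular reason to expect that.

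We should also ask what the reference recognises. Lidocaine silences activity arriving from beyond the block, whereas movement artefacts continue, which makes it a useful physiological check. Firing generated within the ganglion could continue too and escape the label. With an inflamed paw, however, we expect the drive to be mainly peripheral, so this defines our measurement without undermining it.

Now we can write the called fraction as true positives plus false positives: 0.22 = 0.90p + 0.05(1 − p). That gives p = 0.17/0.85 = 0.20. Checking with 1,000 neurons, we would detect 180 of 200 active cells and wrongly call 40 of the other 800, giving 220 calls.

We should quote an estimated prevalence of about 20% of imaged neurons, with spontaneous activity defined against lidocaine block. Alongside it, we report the raw 22%, the 90% sensitivity and 95% specificity used for correction, and an interval that includes uncertainty in those rates.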